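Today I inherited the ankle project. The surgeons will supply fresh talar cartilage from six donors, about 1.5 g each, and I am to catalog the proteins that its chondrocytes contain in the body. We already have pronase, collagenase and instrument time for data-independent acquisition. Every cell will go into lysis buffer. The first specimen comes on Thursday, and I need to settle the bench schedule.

What happens between dissection and lysis? The cells sit in warm enzyme overnight, and if they are alive, they will adapt. The stress protein HMOX1 can climb on the order of a hundredfold while FOXO1 and FOXO3 drop. My catalog would present all that as ankle biology.

My first thought was a shorter digest with cycloheximide. However, that stops only synthesis, so signaling would carry on and unstable proteins would drain away.

I have no use for living cells, which means I can stop them at the outset. On Thursday, the fragments go straight into 0.1% paraformaldehyde for 2 hours at 4°C. After a PBS wash come 0.1% pronase for an hour and 0.1% type I collagenase overnight, both at 37°C. I should still recover cells and quantify some 7,000 proteins. I must avoid histology's 4% solution, which could impair release and extraction.

For the first few donors, I will fix half the tissue after digestion instead, expecting more HMOX1 there. Equivalence to undigested tissue is unproven, so I will call the catalog approximately native.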